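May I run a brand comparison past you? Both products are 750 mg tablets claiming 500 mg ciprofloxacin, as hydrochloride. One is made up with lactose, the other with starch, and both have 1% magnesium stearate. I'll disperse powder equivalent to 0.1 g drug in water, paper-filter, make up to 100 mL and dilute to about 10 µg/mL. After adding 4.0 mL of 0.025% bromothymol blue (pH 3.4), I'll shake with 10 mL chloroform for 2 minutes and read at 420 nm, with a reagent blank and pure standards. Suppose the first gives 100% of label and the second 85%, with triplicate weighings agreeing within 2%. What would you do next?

At pH 3.4, ciprofloxacin carries a positive charge on its piperazine group and pairs with the bromothymol blue anion. The neutral pair moves into chloroform, so with dye in excess, the yellow colour above the blank tracks the amount of drug.

Since your standards contain no excipients and the brands use different fillers, I'd ask whether those could suppress extraction by 15%. A 500 mg dose is about 580 mg of the hydrochloride monohydrate, leaving roughly 170 mg for everything else. At 10 µg/mL drug, that means at most about 3 µg/mL of filler. Lactose is uncharged and stays in the water, while starch is uncharged and mostly stays on the filter. Neither will compete for the dye.

Magnesium stearate is the more plausible candidate, because stearate could pair with the drug and magnesium could bind it. But it would reach only 0.15 µg/mL even if it all dissolved, which is roughly one formula unit per hundred drug molecules. It is also barely soluble, and both brands contain the same amount. The excipients can't account for this gap.

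The hydrochloride dissolves readily at your initial 1 mg/mL, and a 15-point difference is far beyond your 2% scatter. I'd therefore take the result as showing that the second product contains about 425 mg per tablet, against 500 mg for the first. That is below the usual 90–110% limits, and further below the tighter limits some pharmacopoeias set.

Next, I'd record the batch number and expiry date, retain unopened packs, and have that batch assayed by the pharmacopoeial HPLC method on a composite of 20 tablets, since that is the result a formal report needs. If it agrees, notify the supplier and regulator. I'd also test other batches of the second brand to learn whether the shortfall is confined to this one.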